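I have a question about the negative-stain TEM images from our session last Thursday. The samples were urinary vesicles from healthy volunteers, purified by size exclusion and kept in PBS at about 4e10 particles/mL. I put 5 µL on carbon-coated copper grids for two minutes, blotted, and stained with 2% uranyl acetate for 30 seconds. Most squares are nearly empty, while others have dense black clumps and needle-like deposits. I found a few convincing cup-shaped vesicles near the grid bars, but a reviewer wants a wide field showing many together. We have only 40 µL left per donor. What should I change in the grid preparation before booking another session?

Wash off the PBS before staining, since phosphate precipitates uranyl acetate into clumps and needles. Also glow discharge the grids just before use, because the empty squares suggest hydrophobic carbon.

Adsorb 5 µL for 10 to 20 minutes in a humid chamber, touch the grid quickly to three drops of water, then stain for 30 to 60 seconds with freshly filtered uranyl acetate. Keep it wet between steps. Five minutes on 1% glutaraldehyde before washing helps preserve the vesicles.

Your concentration should be workable, so test this on one donor or spare material first. If coverage remains sparse, apply two or three successive drops rather than risk concentrating 40 µL. For the reviewer, take fields 2 to 4 µm across with matching close-ups.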